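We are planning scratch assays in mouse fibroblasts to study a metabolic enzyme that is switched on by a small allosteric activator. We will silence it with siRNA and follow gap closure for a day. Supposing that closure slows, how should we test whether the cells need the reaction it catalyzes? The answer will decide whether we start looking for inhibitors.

Most people would add back an active-site mutant and read failure as a need for catalysis. Keep that mutant, with vector and wild type, but add one disabled at a single activator contact. Measure expression and activity in the fibroblasts, replacing any rescuing variant that remains active. Also test a catalytic-domain deletion, with interaction domains intact, in knockout cells.

The reason for the extra work is RNase L. In depleted prostate cancer cells, nuclease-dead R667A cannot restore restraint of migration, while the apparently inactive activator-contact mutant Y312A can. Whether that solitary case carries over to other enzymes is unknown, and your panel will check it for yours.

Why would two seemingly dead mutants disagree? The cause hasn't been determined. Perhaps R667A disturbs protein interactions that Y312A preserves. Or Y312A may still cleave a little in prostate cells, in which case catalysis could really be needed.

If all your inactive mutants fail, pursue inhibitors on a provisional basis. If one rescues without measurable activity and the deletion rescues knockouts, conclude that closure doesn't need the reaction.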